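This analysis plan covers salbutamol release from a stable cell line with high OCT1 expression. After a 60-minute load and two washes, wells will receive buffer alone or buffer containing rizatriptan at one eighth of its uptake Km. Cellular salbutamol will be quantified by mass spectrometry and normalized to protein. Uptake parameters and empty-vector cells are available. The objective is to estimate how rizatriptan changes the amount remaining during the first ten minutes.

Use the treated-to-buffer retention ratio at each time as the primary outcome, and test it in both directions. A one-sided test for accelerated release would miss efflux inhibition, which can leave about twice as much probe in cells within two minutes. Neither the calculated external occupancy of 11% nor a lack of uptake inhibition excludes this, because neither describes the transporter's inner face.

Samples will be taken at 0, 0.25, 0.5, 2, 5 and 10 minutes. Time-zero wells will verify equal loading. Log ratios will be calculated within each independent experiment and summarized with confidence intervals.

Rate constants will be reported only if the data follow ln(ratio) = (k_buffer − k_treated) × t. An early rise that levels off will require a different model.

Parallel empty-vector wells will test dependence on OCT1. Cellular rizatriptan will be measured to assess whether inhibition from inside is plausible, although accumulation cannot prove the site.

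The twofold figure has limited support and is not established for this pair. Stimulation and no interaction remain possible outcomes.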